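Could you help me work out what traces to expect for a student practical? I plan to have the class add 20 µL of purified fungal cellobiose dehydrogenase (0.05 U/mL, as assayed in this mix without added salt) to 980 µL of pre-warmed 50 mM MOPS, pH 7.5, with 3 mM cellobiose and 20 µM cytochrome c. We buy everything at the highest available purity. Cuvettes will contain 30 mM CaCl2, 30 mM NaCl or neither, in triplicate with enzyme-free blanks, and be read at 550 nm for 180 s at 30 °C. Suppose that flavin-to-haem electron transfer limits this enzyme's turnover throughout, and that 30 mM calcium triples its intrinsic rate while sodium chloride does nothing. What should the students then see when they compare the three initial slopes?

Cytochrome c takes electrons from the enzyme's haem domain, so its reduction reports the very step that calcium accelerates. That encounter is partly electrostatic, and your salts aren't matched in ionic strength: CaCl2 adds 90 mM and NaCl only 30 mM. To alter the comparison, though, the extra screening would have to make transfer to cytochrome c rate-limiting. With flavin-to-haem transfer limiting throughout, the full stimulation should appear.

The students should therefore see rising absorbance, with initial slopes of about 3:1:1 for calcium, sodium and no salt. Taking a unit as 1 µmol of cytochrome c reduced per minute, your final 0.001 U/mL gives 1 µM per minute. With a difference extinction coefficient of roughly 20 per mM per cm and a 1 cm path, expect about 0.02 absorbance units per minute with NaCl or no salt, and 0.06 with calcium, against nearly flat blanks.

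The calcium cuvettes will use roughly 9 of their 20 µM cytochrome c by 180 s, so the first 60 s will give good initial slopes.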